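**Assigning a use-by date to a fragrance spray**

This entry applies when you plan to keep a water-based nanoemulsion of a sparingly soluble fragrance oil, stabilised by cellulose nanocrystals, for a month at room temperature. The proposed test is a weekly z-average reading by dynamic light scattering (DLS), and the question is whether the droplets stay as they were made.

**Risk.** A quick pass based on level readings could put a use-by date on a spray that is already coarsening. In copolymer-stabilised dodecane, the z-average somehow misses weeks of Ostwald ripening, despite a roughly twofold rise in polydispersity. The same is possible with other oils and particles.

**Check.** Size replicates by both DLS and analytical centrifugation at the outset and after four weeks. Use the oil density in the centrifuge analysis, and treat the sizes as relative, since the denser cellulose layer is left out. Superimpose the volume-weighted distributions and inspect them for displacement, a coarse tail or an extra population. Quote both mean and standard deviation.

**If you have no analytical centrifuge.** Start with polydispersity and optical microscopy, which shows only droplets of about a micrometre and above.

**Action.** Where the two sizing techniques agree, continue with DLS, including polydispersity, for this spray over that interval. Where width or coarse fraction increases beyond replicate scatter under a steady z-average, record the spray as changing and set its date from the full distribution.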